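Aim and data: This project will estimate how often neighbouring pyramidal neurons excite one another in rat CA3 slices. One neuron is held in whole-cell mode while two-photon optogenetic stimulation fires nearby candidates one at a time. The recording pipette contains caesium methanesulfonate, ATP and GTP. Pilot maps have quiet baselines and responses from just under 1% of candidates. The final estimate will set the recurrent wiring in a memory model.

Primary analysis: We will first test whether recording suppresses these inputs. Although stimulation is optical, the pipette still leaks ATP and GTP on approach, which may mask most connections despite quiet baselines. Matched slices will alternate between standard and nucleotide-free internal, with about 500 candidates tested per condition and rundown monitored. We will calculate connections per tested candidate and the ratio between solutions, with intervals clustered by animal. Because the mechanism is unproven, no fixed correction will be applied. Low yield will not be attributed to sparse wiring or cut axons before this comparison.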